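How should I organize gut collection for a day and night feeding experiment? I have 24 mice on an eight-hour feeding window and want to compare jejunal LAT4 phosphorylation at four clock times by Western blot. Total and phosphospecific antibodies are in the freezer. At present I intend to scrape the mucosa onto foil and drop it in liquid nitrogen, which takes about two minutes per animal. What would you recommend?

Wash the jejunum and detach whole villi before you lyse anything. Scrapings can yield LAT4 too degraded to blot however quickly you freeze them, probably because torn cells meet mucus and digestive proteases. Daily phosphorylation changes remain detectable after the slower route.

Stay at 0–4°C, use calcium- and magnesium-free PBS, and include protease and phosphatase inhibitors from collection through lysis.

1. Open the gut, gently wipe off mucus, and cut 1–2 cm pieces.
2. Shake hard for 10 seconds in each of three 20 mL PBS washes.
3. Rotate slowly for 30 minutes in PBS with 2 mM EDTA, then drain.
4. Invert gently five times in 20 mL PBS, then vigorously 15 times in fresh PBS. Keep the supernatants containing villi.
5. Pellet at about 400 × g for five minutes, rinse, sonicate, and prepare membranes for freezing.

Report (phospho-LAT4/actin)/(total LAT4/actin). Neither the loss from scraping nor phosphorylation drift during isolation has been quantified, so first try spare mice and check for full-length LAT4 without smaller fragments.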